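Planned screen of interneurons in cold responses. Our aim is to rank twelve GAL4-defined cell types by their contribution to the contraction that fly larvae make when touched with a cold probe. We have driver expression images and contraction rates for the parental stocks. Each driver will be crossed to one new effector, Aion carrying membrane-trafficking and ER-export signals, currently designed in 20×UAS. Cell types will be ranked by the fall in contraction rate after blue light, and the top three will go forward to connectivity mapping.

Build the effector in 5×UAS without Syn21, and admit a driver to the ranking only after its unlit offspring behave normally. Efficient trafficking lowers the expression required, and surplus opsin can weaken a response before activation. An important cell type with a strong driver could then show a small fall and rank last. Because this defect is documented in only one circuit, every cross will be checked.

1. We will compare dark-reared, retinal-fed offspring with parental and no-retinal controls. The confidence interval for each difference must lie within a margin fixed beforehand.
2. Failing crosses will be checked for light leaks and retested at lower expression. Until then they will be listed as unresolved, even if light affects them.
3. Passing crosses will receive 460 nm at 0.08 mW/cm² for 30 seconds. Their score will be the fall in contraction rate minus the fall in illuminated controls.
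4. Separate larvae will confirm recovery after 595 nm at 7 mW/cm².

Stronger expression, at the same landing site, will be reserved for drivers with normal baselines and inadequate silencing.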